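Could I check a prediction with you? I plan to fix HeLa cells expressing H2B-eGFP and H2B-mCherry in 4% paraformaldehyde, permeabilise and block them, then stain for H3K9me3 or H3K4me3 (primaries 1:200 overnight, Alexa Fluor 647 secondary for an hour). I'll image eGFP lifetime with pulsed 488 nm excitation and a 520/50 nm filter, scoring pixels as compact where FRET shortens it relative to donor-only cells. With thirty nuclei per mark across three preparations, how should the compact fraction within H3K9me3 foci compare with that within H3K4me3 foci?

I'd expect a higher compact fraction in H3K9me3 foci. Closely packed nucleosomes in heterochromatin bring eGFP and mCherry together more often, shortening the donor lifetime, whereas H3K4me3 marks relatively open, active promoters.

Could the Alexa Fluor 647 itself accept energy from eGFP and make stained regions look compact? There is some spectral overlap, but transfer falls with the sixth power of distance and is half efficient at roughly 4–5 nm. A primary plus a secondary antibody will typically hold the dyes roughly 10 nm or more from the histone tail, where transfer is around 1% or less. A few dyes will land closer, but only a small share of nucleosomes will carry antibody, and each pixel averages over many donors. Both marks also get the same secondary, and your 520/50 filter excludes its emission. That leaves little scope to create or reverse the difference.

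So the prediction holds. H3K9me3 foci should have shorter eGFP lifetimes and more compact pixels than H3K4me3 foci, with some overlap between individual nuclei.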